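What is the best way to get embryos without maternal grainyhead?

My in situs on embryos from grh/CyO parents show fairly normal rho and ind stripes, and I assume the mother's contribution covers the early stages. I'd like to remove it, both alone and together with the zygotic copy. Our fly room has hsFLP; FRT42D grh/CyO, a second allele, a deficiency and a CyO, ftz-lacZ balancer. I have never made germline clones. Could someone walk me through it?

Most protocols will send you to ovoD, but the common 2R ovoD chromosome is lethal over grh alleles. You would get essentially none of the required females, even with matching FRTs and extra vials. The insertion probably disrupts grh, though it has not been mapped there. You can check the lethality by crossing both alleles to the balanced stock without heat shock and looking for the expected third of non-balancer adults.

Use GFP to identify the clones instead.

1. Get FRT42D ubi-GFP, which is expressed maternally, and cross the males to your hsFLP; FRT42D grh/CyO virgins.
2. Heat-shock the larvae. Try 37°C for one to two hours, two days running.
3. Collect hsFLP/+; FRT42D grh/FRT42D ubi-GFP virgins.
4. Give them mates without GFP. Wild-type males test maternal loss alone. Heterozygous grh males also remove zygotic function in half the clone-derived embryos.
5. Before fixing, pick out GFP-negative embryos under fluorescence, using GFP and non-GFP stocks as references. A heterozygous germline loads all its eggs with GFP, so the negatives come from mutant clones. Confirm that unshocked mothers produce essentially no negatives.
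6. Expect a low yield, since nothing removes nonrecombinant germlines. From a pilot, calculate the number to screen as target/(negative fraction × fraction recovered at the right stage). Combine your probes to save embryos.
7. With CyO, ftz-lacZ fathers, check that half the selected embryos stain. Very few may do so without maternal grh, possibly because Grh supports ftz expression. Calling every stripeless embryo a zygotic null could overcount nulls up to twofold. If the ratio is low, validate another marker or report the genotype as unknown.
8. Test for second-site effects with deficiency-carrying fathers and clones of your second allele. Changing fathers alone cannot rule out a linked maternal-effect mutation.
9. Compare tightly staged embryos and describe the whole range of patterns, since zygotic genotype may contribute to the variation.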